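It is tempting to blame a protein's targeting signal when it enters isolated mitochondria poorly. Yet precipitating it and unfolding it in urea beforehand can reduce import even with a strong signal, probably by removing helpers acquired from the cell extract.

Likewise, dark cells in a rice leaf made transparent for imaging need not lack the fluorescent reporter. Its signal can disappear during preparation, possibly because fixative penetrates poorly. In both cases, handling creates an apparent natural deficiency.

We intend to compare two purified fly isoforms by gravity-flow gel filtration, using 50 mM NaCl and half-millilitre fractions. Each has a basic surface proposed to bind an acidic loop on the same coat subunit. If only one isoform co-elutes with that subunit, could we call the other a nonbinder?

We would be scoring absence after a treatment that preferentially removes the least stable associations. The second isoform could be shed like the import helpers, here through salt screening and dilution, so a weaker binder would be called inactive.

On evidence from one pair, a biologically active electrostatic complex can withstand 5 mM NaCl but scarcely 10 mM. Test that possibility first.

1. Dialyse and run everything in 20 mM HEPES, 5 mM NaCl, pH 7.2, checking solubility.
2. Assess co-elution by SDS-PAGE against each protein alone, accepting that free isoforms may stay on the resin.
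3. Check for column artefacts by native mass spectrometry, starting at 5 mM ammonium acetate.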